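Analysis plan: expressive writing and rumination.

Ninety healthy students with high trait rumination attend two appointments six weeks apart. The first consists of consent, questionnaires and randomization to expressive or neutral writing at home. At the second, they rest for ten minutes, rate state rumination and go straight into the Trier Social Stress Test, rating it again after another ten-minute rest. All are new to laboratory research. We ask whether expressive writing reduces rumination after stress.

We will compare the arms by ordinary analysis of covariance, predicting post-stress rumination from writing condition and the pre-stress score. Reliable rumination increases can nearly disappear when people repeat a social stressor, and a baseline taken long beforehand can conceal a rise. Here, the first appointment involves no stressor, so everyone faces the panel once, directly after the baseline rating. Neither concern applies, and one baseline suffices. We will confirm that rumination rose in the neutral arm and report the adjusted group difference with its 95% confidence interval.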